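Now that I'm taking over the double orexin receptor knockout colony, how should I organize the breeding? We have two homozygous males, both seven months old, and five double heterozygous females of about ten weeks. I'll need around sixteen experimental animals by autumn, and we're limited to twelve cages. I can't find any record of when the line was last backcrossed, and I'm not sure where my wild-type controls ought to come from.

Cross both males to the double heterozygous females now, since the males' age is your main risk.

1. Regenotype all seven, then set up two trios and rotate in the fifth female. Swap males if nobody is pregnant within a month.

2. The genes are unlinked, so a quarter of pups will be double knockouts. Sixteen requires about 64 pups, or ten litters, and twice that for males only. Aim for 80, and allow five to six months to have them all at adult age.

3. Allocate three cages to breeding and nine to weanlings. Genotype by two weeks so you wean only useful animals.

4. Replace the original breeders with young double knockout males and females null for one receptor and heterozygous for the other, which raises the yield to half.

5. This cross produces no wild types, and double heterozygote intercrosses give only one in sixteen. Buy age-matched mice of the background strain and acclimate them for several weeks, or use double heterozygous littermates if shared background matters more. For drug crossovers, knockouts are their own controls.

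6. Send samples for a SNP background panel before buying controls. If the background is mixed, use littermates and start backcrossing in one cage.

Freeze sperm from the first knockout sons as insurance.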